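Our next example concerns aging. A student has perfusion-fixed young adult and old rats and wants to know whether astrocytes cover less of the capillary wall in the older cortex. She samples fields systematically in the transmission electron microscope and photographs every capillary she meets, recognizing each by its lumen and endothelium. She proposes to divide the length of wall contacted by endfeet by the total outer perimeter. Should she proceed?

Recall when rat coverage estimates come out too low. If collagen IV staining defines the vessels, segments thickly wrapped in GFAP can go unstained, and the best-covered wall drops out of the calculation. That calls for an independent vessel label.

Now look at how she finds her capillaries. She recognizes their structure, so no antibody decides which ones count. Her plan is sound. She should trace each outer perimeter, measure the length apposed by endfeet, and calculate 100 × summed contact length / summed perimeter. Then she can compare ages using one value per rat.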